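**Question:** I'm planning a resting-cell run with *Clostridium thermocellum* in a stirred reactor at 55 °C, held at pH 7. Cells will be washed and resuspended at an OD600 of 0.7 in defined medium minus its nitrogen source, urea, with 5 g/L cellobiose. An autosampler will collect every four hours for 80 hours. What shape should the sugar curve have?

**Best answer:** Your way of preparing the cells also changes what their metabolism has to work with. When an assay mixture leaves out something that an activity relies on, cells appear less capable than they are. Retinal pigment cells moved into fuel-free buffer, for example, show no nitric oxide response to red light, although they respond when pyruvate is included. The chemistry differs, but it is a reason to examine omissions.

You have kept the fuel and removed the nitrogen. In bottles of *C. thermocellum*, that gives a curve that falls for about 24 hours and then flattens with around half the cellobiose left, and your pH-controlled reactor may well do the same. One unproven explanation is that pyruvate-forming enzymes need ammonium. That endpoint would understate resting-cell capacity.

For a curve that keeps falling, retain urea and make sulfur the limit. Remove sodium sulfate, substitute chlorides for other bulk sulfates, and take cysteine from 0.1 down to 0.01 g/L. The OD should settle near 1.4, which marks time zero. Plot fermented cellobiose, subtracting half the moles of released glucose from the moles consumed, and use that for yields. The slope will still decline at 55 °C, so quote rates by time window.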